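After three days beside tumour cells, some engineered T cells show no measurable multiplication, yet they can kill those same targets. Division possibly needs stimulation that tumours barely supply, so a screen based on it throws away useful receptors.

Similarly, a pool of mostly infected plants may yield almost none of the small viral RNAs used for diagnosis. The plant must manufacture these, and possibly makes few during persistent infection. In each case, detection asks more than the property being sought.

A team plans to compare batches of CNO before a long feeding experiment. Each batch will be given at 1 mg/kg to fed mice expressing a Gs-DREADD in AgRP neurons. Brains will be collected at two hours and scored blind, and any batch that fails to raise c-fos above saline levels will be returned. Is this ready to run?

Rejection here hangs on one late response, and effective candidates fail such tests whenever that response has requirements of its own.

| Case | Sought | Also required | Error |
|---|---|---|---|
| T cells | Killing | Division | Receptor discarded |
| Plants | Infection | Small RNA production | Virus missed |
| CNO | Gs signalling | c-fos induction | Good batch returned |

The team could end up rejecting every batch.

In AgRP neurons, Gs activation can produce phosphorylated CREB (pCREB) and days of feeding with no detectable c-fos induction. It is Gq activation that yields c-fos, without a detectable pCREB rise. The cause is unknown. Before starting, rewrite the acceptance rule around the percentage of receptor-tagged cells positive for pCREB. Keep the saline group, add mice fasted for 20 hours as a positive staining control, and choose replicate numbers from pilot pCREB counts.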